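Dear colleague,

When is a wheat leaf ready to reveal how hardy its plant is? Breeders freeze and thaw leaves, then rank varieties by chlorophyll fluorescence. Leaves picked just after cold hardening give a poor guide to winter survival. Those picked after weeks of frost give a better one, perhaps because the photosynthetic membranes need that exposure.

The general point is that an inherited difference in tolerance may become measurable only after an organism has lived with the stress for a while. I thought of this on reading your proposal.

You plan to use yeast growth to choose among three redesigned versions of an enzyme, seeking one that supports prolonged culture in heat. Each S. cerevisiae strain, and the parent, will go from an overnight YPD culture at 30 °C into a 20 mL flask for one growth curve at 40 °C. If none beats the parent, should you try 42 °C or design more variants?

Before doing either, notice that you would be ranking newcomers to the stress, whose condition still reflects a milder life. Your first curve is the breeder's early sample. All four strains may be drawing on enzymes and lipids built overnight, although this is unproven, and a good design could pass for a failure. Going to 42 °C may only obscure matters, since several enzymes probably fail together there.

What I would try next is more generations at 40 °C, as a gain in thermotolerance may not show during the first two days. Winter supplies the exposure for wheat, but you must keep yeast dividing by transfer. Start five lineages per strain from separate colonies, and return each to OD600 0.1 in fresh YPD every 24 hours, recording the density first. Allow about seven passages and plot them all, since your delay may differ. Then rank the variants against the parent using only the passages in which 24-hour densities have stabilised.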